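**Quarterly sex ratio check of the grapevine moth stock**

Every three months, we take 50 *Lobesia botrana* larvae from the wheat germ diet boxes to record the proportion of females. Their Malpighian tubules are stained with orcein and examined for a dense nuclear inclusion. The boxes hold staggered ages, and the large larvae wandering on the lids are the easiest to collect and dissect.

1. **Pick third instars from the diet.** Their W chromatin inclusion is clear, whereas wandering fifth-instar females may show none, even when perfectly stained.
2. **Include independently sexed larvae of equal age.** Absence indicates a male only when the known females are reliably positive.
3. **Survey many nuclei each time.** A recurring inclusion, however small, identifies a female.
4. **If only wanderers are available, identify their testes or ovaries.** Without that evidence, log negatives as undetermined and keep them in the total, since calling them male undercounts females.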